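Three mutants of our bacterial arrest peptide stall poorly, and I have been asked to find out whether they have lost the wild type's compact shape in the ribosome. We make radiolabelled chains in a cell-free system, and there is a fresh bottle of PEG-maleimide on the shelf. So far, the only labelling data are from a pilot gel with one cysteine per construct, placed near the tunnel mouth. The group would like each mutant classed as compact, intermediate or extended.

The natural first move is to compare the pilot lanes and call the least labelled chain the most compact. That could be backwards. Labelling outside the tunnel tops out at a level peculiar to each construct, perhaps a quarter for an extended chain and nearly half for a compact one. Compact chains can also top out low. The pilot therefore tells me only about accessibility, and I must find where each chain's protection ends.

First, I will put single cysteines 20, 25, 30, 35, 40 and 45 residues from the P-site residue, adding positions if I miss the protected floor or exposed plateau.

Next, I will isolate the complexes and give them all 1 mM of 5 kDa PEG-maleimide for two hours on ice. After quenching, precipitating peptidyl-tRNA and running gels, I will calculate the background-corrected fraction f = shifted/(shifted + unshifted).

The decisive step is to divide f by that construct's own plateau and record the interval where the ratio crosses one half. More protected residues means more compaction. Roughly, the low twenties suggest extension, the high twenties an intermediate state, and the low thirties compaction.

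Those ranges rest on one peptide, so I need my own references. Wild type will be the compact one. For the extended one, I will end the chain just before the arrest motif is complete and hold it on mRNA without a stop codon, checking that the full motif held this way keeps its boundary. As a loose check, a 100 Å tunnel holds about 28 extended residues at 3.5 Å each.

Finally, I will confirm that protected cysteines react after RNase releases the chain, though perhaps only about half the material will shift. My report will treat stalling as a separate measurement and say that this assay cannot distinguish a local helix from diffuse compaction.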